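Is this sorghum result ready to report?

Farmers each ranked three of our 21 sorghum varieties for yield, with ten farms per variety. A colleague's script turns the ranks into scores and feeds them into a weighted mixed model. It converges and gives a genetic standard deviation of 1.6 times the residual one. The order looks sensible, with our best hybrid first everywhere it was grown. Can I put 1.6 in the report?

Not yet, because the true value could be considerably higher. An unbeaten hybrid has no finite score: nothing in the ranks limits how far ahead it is, whatever the optimizer says. Nearly unbeaten varieties, and nearly constant losers, get enormous variances. You might expect their extreme scores to exaggerate the spread, but inverse-variance weights all but erase them and pull it down.

Plot each score's quasi-variance, its uncertainty made nearly independent of the reference variety, against the score. Look for ends that shoot upward. Leave the hybrid in, as removal also cuts off a tail.

Next, generate normal yields for your layout with residual SD one and genetic SDs of, say, 1.5, 2, 3 and 4. Rank within farms, run the script repeatedly and count failed fits. If larger true values also return about 1.6, your data cannot tell them apart.

Rough, simulation-based guidance is 30 farms per variety for ratios under two, and possibly over 100 above. No general multiplier repairs the estimate, so publish just the order until you have more farms.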